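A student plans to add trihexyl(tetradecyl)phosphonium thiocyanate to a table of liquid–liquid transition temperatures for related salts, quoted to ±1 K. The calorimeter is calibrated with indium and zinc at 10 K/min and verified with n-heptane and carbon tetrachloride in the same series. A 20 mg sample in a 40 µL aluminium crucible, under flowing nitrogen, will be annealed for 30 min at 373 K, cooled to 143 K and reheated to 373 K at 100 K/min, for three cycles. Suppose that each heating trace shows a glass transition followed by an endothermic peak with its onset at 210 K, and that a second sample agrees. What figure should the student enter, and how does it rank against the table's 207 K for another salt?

Calibration with indium and zinc, checked against heptane and carbon tetrachloride, relies on sharp transitions whose onsets lie close to equilibrium temperatures. Transferring it to another sample assumes similar thermal lag and a transition fast enough to keep up with the scan. Both assumptions are doubtful here.

The calibration was made at 10 K/min, but the sample is heated at 100 K/min, or about 1.7 K/s. A 20 mg portion of poorly conducting liquid and its crucible have a time constant of roughly a few seconds, giving a lag of roughly 3 to 10 K, mostly absent at the calibration rate. Even checking the standards at the faster rate would not fully capture the gradient within this sample.

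The salt also differs from the standards in being extremely viscous just above its glass transition. Its liquid–liquid transition requires the ions and their alkyl chains to rearrange, so faster heating is likely to carry the onset upwards, while faster cooling can alter the starting state. A shift of a few kelvin for a tenfold change in rate is a reasonable rough estimate. Either effect could equal the 3 K gap being interpreted, and both exceed the table's ±1 K. Agreement between cycles and samples offers no protection, because each repeats the same bias.

The student should not enter 210 ± 1 K or rank this salt above the one at 207 K. The result is only an apparent onset at 100 K/min. At a conventional 10 K/min it will probably be several kelvin lower, quite possibly at or below 207 K, so the order is unresolved. The entry should come from remeasuring roughly 5 to 10 mg at the table's heating and cooling rates, presumably 10 K/min, with matching calibration and the same onset or peak convention. Running the 207 K salt alongside would settle the ranking directly.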